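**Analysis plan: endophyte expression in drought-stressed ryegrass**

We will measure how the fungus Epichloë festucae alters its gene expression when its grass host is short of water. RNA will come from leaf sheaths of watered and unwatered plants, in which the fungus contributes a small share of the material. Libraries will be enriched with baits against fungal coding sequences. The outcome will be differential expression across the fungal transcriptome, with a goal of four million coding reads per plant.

Library input will be fixed after a pilot. For Brugia malayi in mosquitoes, rRNA carried through from total RNA makes capture roughly two to six times as demanding of sequencing as capture after poly(A) selection. Findings differ among laboratories, so our own material will decide the matter here.

A total RNA capture from the least colonized plant will be sequenced at low depth and aligned to a joint grass and fungus reference. Multimappers will be retained so that repeated rRNA loci remain visible. Genes overlapping rRNA will not contribute to coding counts. Required depth will be 4 million / (fungal-mapped fraction × coding fraction of fungal reads), and final libraries will be subsampled to confirm that gene detection plateaus.

If that depth is within budget, all plants will be processed from total RNA. If rRNA makes it unaffordable, we will capture a poly(A)-selected aliquot of the same extract. Poor yield from both will prompt a review of fungal abundance, baits and annotation. Better yield from the selected aliquot will mean selecting every sample before capture.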